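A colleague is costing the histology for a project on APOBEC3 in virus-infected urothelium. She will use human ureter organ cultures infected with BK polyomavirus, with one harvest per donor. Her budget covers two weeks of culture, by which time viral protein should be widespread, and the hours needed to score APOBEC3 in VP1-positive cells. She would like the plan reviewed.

This budget would buy nearly blank APOBEC3 slides. At day 14, viral protein is widespread but APOBEC3 is barely detectable. By day 21 it is widespread around infected cells being extruded, perhaps because damaged cells release interferon locally. Most responding cells have no viral antigen, so her scoring rule would miss them even in older tissue. She should cost a third week of culture, fix at about day 21, co-label APOBEC3 with VP1, and allow enough hours to score the VP1-negative neighbours as well as the infected cells.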